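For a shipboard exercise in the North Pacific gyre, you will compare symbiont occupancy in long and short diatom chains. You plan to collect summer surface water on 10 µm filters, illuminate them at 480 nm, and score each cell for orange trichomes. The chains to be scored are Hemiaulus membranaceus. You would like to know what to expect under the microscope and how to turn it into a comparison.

When can this kind of scoring mislead?

It can mislead in bloom-forming Hemiaulus whose symbiont fluoresces red and is invisible on filters, as seen informally in H. hauckii. Nearly all hosts may be occupied yet look empty, and orange symbionts in another species offer no reassurance. Before reporting absence there, you would gently crush live cells on glass and look for trichomes with heterocysts of any colour.

What should you expect from these chains?

Expect occupied cells to show orange trichomes. The host is H. membranaceus, whose Richelia is visible on filters, so direct counting is the right method. Sharing a genus with H. hauckii is no reason to change it.

How should you make the comparison?

Define long and short before you begin. For each chain, record its number of cells and how many contain a trichome, then divide occupied cells by total cells. Treat chains as the units of comparison, because cells within one are related. Score the filters as planned and compare occupancy between the two groups.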